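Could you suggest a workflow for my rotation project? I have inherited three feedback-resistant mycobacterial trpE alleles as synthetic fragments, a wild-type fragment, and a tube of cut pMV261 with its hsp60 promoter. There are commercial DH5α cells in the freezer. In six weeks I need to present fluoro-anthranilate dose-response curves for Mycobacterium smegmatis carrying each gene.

Rely on those DH5α cells only for the wild type, and build the other three plasmids in M. smegmatis itself. Because hsp60 drives expression in E. coli, deregulated TrpE can leave you without a single correct clone. Rich broth and the lack of a partner subunit are not dependable safeguards.

Spend the first week preparing electrocompetent mycobacteria and dephosphorylating the vector. Ligate, remove the salt, and electroporate the bulk of each reaction. Reasonable initial settings are 2.5 kV, 25 µF and 1,000 Ω with 0.2 cm cuvettes. Efficiency will be far below that of intact plasmid, so put every recovered cell on 25 µg/mL kanamycin and allow three to five days.

Next, screen across a cloning junction by PCR, picking more colonies if an insert-free control shows high background. Do your diagnostic digests and full promoter-plus-gene sequencing on amplicons from these colonies. Finally, run the curves in tryptophan-free medium, where only the variants should outperform empty vector.

Support for this route covers very few alleles. You can test yours with spare ligation in DH5α, but sequence any survivors completely for inactivating changes.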